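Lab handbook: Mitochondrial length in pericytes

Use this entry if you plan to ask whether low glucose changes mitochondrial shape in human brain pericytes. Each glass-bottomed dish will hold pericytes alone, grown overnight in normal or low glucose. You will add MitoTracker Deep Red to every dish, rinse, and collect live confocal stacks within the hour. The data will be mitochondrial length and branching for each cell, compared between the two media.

Stain and image on the same day, as planned. A day of washout matters when stained pericytes are mixed with unstained astrocytes, where passively shared dye can be mistaken for donated mitochondria. Here each dish holds one population, all of it stained directly, and the measurement is shape. Dye moving between neighbors would not change what the images mean.

1. Choose dishes that are still subconfluent, so that you can assign each mitochondrial network to one cell.
2. Dilute MitoTracker Deep Red FM to 100 nM in warm medium with the same glucose concentration as the dish. This keeps the treatment in place during labeling.
3. Incubate for 20 minutes at 37 °C in the dark. Stagger the dishes so that each waits equally long between staining and imaging.
4. Rinse gently three times with the matching warm medium to lower the background, then add the matching imaging medium.
5. Let the dish settle for about ten minutes on a stage held at 37 °C and 5% carbon dioxide. A steady temperature reduces focus drift.
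6. Pick fields in transmitted light, so that the look of the mitochondria does not influence your choice.
7. Collect stacks with a high numerical aperture objective and excitation near 640 nm. Keep the laser power low, since intense light can fragment mitochondria, and use identical settings throughout.
8. Segment and skeletonize every image by the same procedure, with the treatment names hidden. Consistent processing keeps the length and branch counts comparable.
9. Average the cells within each dish and repeat with independent cultures, since cells sharing a dish are not independent replicates.
10. Compare normal and low glucose across those cultures, and report the differences in length and branching.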